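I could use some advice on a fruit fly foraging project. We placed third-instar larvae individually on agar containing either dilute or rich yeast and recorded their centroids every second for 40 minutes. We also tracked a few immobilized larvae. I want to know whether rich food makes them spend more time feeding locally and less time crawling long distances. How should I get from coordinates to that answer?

Your key decision is how much a single frame may count. In a Gaussian hidden Markov model, one lurch or centroid error can interrupt a feeding bout with a spurious crawl, even on a log scale. Use Student's t emissions instead.

Describe each frame by x, containing asinh(speed/noise) and asinh(acceleration/noise), taking each noise level from your immobilized larvae. Replace turning angle, which is erratic in slow animals, with r = 1 when consecutive velocities oppose each other. Acceleration is their difference's magnitude divided by Δt, but use their sum when r = 1.

Score frames as pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5). Here p is the state's reversal probability, q = (x−μ)ᵀS⁻¹(x−μ), μ is its mean, and S is 0.6 times the covariance.

Fit one state and split it into slower and faster copies. Alternate forward-backward with weighted-moment updates, keeping covariance shared and switching fixed at Δt/(86,400 s). Finish with one unconstrained pass.

These settings come from worms, so try other penalties and confirm that shuffling frames largely removes switches. Fit larvae individually too, because yeast may change crawling speed itself.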